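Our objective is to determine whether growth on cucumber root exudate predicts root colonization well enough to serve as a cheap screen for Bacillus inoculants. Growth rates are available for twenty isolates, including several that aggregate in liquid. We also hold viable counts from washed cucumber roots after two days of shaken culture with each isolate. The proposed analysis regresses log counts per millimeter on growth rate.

The response variable will be checked before any model is fitted. Aggregating isolates may lose most of their root biofilm in the wash, which could hide a real relationship with growth rate or create a false one.

We will repeat the 48-hour colonization, limiting all rinses to two slow dips regardless of visible aggregates. Extra roots will be imaged on either side of the rinse. Per isolate, six seedlings will supply direct counts, and six more will each serve as the only inoculum for a sterile seedling in fresh medium. Following 48 hours at roughly 90 rpm, these recipients will be rinsed identically. All suspensions will be dispersed and inspected microscopically before plating.

We will fit separate regressions for direct and recipient mean log counts per millimeter. Should the assays order isolates differently while images show major biomass loss, conclusions will rest mainly on the recipient model. That outcome blends donor load, dispersal, attachment and growth, and has support from only one Bacillus lineage. Any resulting screen will therefore need validation in pots.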